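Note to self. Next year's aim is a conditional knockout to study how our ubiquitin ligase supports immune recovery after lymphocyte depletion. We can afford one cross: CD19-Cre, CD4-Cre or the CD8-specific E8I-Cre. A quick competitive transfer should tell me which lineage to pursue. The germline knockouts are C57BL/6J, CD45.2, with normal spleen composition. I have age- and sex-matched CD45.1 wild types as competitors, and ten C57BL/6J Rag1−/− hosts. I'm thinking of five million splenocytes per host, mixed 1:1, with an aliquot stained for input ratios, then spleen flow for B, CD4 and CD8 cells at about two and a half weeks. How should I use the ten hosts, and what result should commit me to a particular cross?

Normal spleen composition means a 1:1 mix should start each lineage near parity, and the input stain will correct modest differences. Rag1-deficient hosts do more than accept the cells, because their empty compartments drive proliferation. That would distort a study of resting lymphocytes, but recovery from depletion is your question. Some expansion, especially of CD4 cells, will be driven by gut microbes, which limits the mechanistic interpretation without spoiling the screen.

Whole splenocytes bring myeloid and regulatory cells along, but both genotypes share those surroundings. The hosts retain NK cells, though matched MHC makes rejection unlikely. Two and a half weeks should reveal differences in T cell expansion, while the B cell result will lean more on survival.

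The CD45.1 label also brings linked DNA from another strain and a separate colony history. Either could shift competitive fitness in one lineage, and ten identical transfers would only measure that bias more precisely. Since the result buys your only cross, a wild-type comparison deserves some hosts.

Then consider what the drivers delete. CD4-Cre acts in double-positive thymocytes, so it removes the gene from both CD4 and CD8 cells. E8I-Cre spares CD4 cells, making it the cleaner choice for an isolated CD8 defect. CD19-Cre disrupts one Cd19 allele, but that affects next year's controls rather than this choice.

I would give five hosts knockout plus CD45.1 cells, and five wild-type CD45.2 cells, ideally from littermates, plus the same competitor preparation. For each lineage, divide the recovered CD45.2 to CD45.1 ratio by its input ratio, and require roughly a twofold deficit against the control group, consistent across hosts. Choose CD4-Cre for a CD4 defect with or without CD8 involvement, E8I-Cre for CD8 alone, and CD19-Cre for B cells alone. If both B and T cells suffer, follow the larger deficit, and if neither does, hold off on the cross. I am fairly confident this will identify a strong lineage requirement, although it could miss one confined to making new cells in marrow or thymus.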